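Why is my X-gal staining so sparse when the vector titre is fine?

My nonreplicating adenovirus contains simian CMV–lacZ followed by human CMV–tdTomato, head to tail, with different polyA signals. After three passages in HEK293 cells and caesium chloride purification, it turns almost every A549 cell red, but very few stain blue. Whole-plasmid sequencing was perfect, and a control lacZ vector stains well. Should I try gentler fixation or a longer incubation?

Check the viral genome first, since your control shows that the stain works. Your lacZ lies between two related promoters. Although they match at only around 61% of positions, they can recombine to leave a single hybrid promoter driving tdTomato. Three passages can be enough for that product to dominate, even when the plasmid is stable in bacteria.

Draw the predicted deletion and pick a digest that separates it from the full genome and frees the lacZ fragment. Run purified virion DNA next to plasmid DNA. A disproportionately weak lacZ band and a new junction band would support this explanation. For a number, measure lacZ copies per backbone copy by qPCR, then divide the virus value by the plasmid value. At most that fraction is intact.

If much is missing, swap one promoter so that the vector pairs human CMV with EF1α, and retain the distinct polyA signals. Another CMV relative would not be a dependable fix. Experience with these designs is narrow, so test the rebuilt virus in the same way.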